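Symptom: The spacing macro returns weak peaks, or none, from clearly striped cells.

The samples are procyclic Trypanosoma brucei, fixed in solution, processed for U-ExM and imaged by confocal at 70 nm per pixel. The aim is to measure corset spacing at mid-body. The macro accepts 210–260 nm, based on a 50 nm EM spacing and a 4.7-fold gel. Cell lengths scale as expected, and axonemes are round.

Scaling the EM spacing by the gel factor assumes that all structures expand equally. The corset typically reaches about 300 nm, apparently sixfold, despite normal length and axoneme checks.

Reopen the search to 190–470 nm. Fourier-transform average projections of the corset layer from about ten flat patches near the coverslip. Verify that keeping the dominant band preserves the stripes and deleting it suppresses them. Recentre on your measured mean, covering the spread. Roughly 240–380 nm should suit, but that range comes from one protocol, so let your patches decide.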